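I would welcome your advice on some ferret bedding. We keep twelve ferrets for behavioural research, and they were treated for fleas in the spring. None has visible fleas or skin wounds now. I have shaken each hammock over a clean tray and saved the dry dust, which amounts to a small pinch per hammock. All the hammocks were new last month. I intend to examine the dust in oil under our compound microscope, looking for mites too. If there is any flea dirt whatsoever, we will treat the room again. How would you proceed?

Test half of each sample on wet blotting paper, and put only the other half in oil. A stray fragment of flea dirt is easy to overlook on a dusty slide, whereas water draws its blood out into a visible ring.

Remove hairs and any scabs, and divide the dust dry. Spread one share on white blotting paper, add three drops of water and leave it drying for ten minutes. Then tap the paper from behind and look for reddish halos. Mount the second share in liquid paraffin, lower the condenser and search the full coverslip at ×40 total magnification for mites, eggs and dark red, curved or round particles.

Count a hammock as positive on one halo or one typical particle. Both shares must be negative before you write "not detected". If only paper reacts, recheck the ferrets for bleeding and consider residue from raw meat. Gather more dust if you still suspect mites.

I am extrapolating from limited evidence on dog coats, so note which test finds each positive in your bedding.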